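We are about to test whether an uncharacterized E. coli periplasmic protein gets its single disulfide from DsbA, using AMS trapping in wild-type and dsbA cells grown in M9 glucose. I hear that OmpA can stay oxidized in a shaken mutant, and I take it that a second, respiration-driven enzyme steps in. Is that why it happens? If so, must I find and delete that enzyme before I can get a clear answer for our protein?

You need no second deletion. OmpA and some other envelope proteins do remain substantially oxidized in aerated dsbA cells, and much of this depends on the oxygen supplied as they grow. That dependence does not by itself show that another enzyme is involved. I would lean toward direct oxidation by air, while keeping your aerobic backup on the table. Restricting oxygen uncovers the need for DsbA regardless, whereas flasks alone, even perfectly matched, could make a true substrate look nearly independent.

Grow each strain in a completely full 15 mL screw-cap tube, with a shaken culture of each alongside. Run the first round in duplicate, as your protein and strain background will not necessarily show the effect. Transfer the cultures straight into ice-cold trichloroacetic acid at 10% (w/v) final, then do the same lysis and AMS treatment on all of them in air.

Read each mutant against the wild type grown the same way. If a modest difference in flasks becomes a large one in tubes, and the wild-type protein is still oxidized, assign the disulfide to DsbA and keep both conditions for your follow-up work.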